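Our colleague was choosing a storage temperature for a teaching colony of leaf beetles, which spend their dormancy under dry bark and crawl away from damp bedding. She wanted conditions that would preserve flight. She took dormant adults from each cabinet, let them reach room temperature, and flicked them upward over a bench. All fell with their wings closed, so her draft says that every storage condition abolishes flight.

That conclusion is premature, because a dormant beetle with working wings may give no response to being flicked. Use the colony's dislike of damp. For each cabinet, place about 20 adults on a wet earthen tile half submerged in a tray, with water on every side. They then have cause to leave and no footpath. Count fliers, listing any that enter the water separately. This approach rests on one darkling species, so pilot it on these dormant leaf beetles, and describe those that stay only as showing no flight.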